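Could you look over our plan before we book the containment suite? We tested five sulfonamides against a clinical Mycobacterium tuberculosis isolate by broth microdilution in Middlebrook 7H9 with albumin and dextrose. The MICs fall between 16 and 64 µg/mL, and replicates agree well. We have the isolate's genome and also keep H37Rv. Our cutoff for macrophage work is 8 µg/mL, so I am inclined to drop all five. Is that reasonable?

Dropping them now could discard drugs that work inside cells. Your broth lacks vitamin B12, which intracellular bacteria appear to get from the host. B12 represses the methionine synthase MetE, leaving the B12-dependent MetH to recycle methylfolate. If MetH is defective, as in CDC1551, folate becomes trapped and sulfonamide MICs can fall by as much as two orders of magnitude.

1. Inspect your isolate's metH for truncations. Run H37Rv as the intact reference, with a matched complemented control if one is available.

2. Prepare 4.7 g/L 7H9 with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. Use CDC1551 to confirm that the effect appears in this base.

3. Most importantly, test every strain without B12, with B12, and with B12 plus 1 mM L-methionine. Begin with 1 µM cyanocobalamin, protected from light, and increase it until the MIC stabilizes.

4. Give each strain and medium drug-free wells. B12 alone can starve defective cells of methionine, and an MIC means nothing if its control fails to grow.

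5. Include sulfamethoxazole in twofold dilutions spanning about 0.03–64 µg/mL. Add roughly 10,000 washed cells per well, and read viability with MTT after seven days at 37°C.

6. Divide each MIC without B12 by its counterpart with B12. Expect large ratios only with defective MetH. Sensitization that survives added methionine argues against simple starvation.

7. Count colonies from treated and untreated macrophages at 0 and 72 hours for both genotypes, keeping 10% ordinary fetal bovine serum as a B12 source.

Require activity against intact strains before claiming that a drug works against tuberculosis generally. The evidence comes from few strain backgrounds and cultured cells, and the trap itself is inferred in this species, so none of this establishes clinical efficacy.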